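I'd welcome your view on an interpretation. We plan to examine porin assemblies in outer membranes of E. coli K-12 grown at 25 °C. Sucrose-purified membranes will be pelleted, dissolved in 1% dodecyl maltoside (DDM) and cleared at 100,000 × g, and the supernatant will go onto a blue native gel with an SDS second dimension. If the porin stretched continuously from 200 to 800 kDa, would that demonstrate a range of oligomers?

Notice that your protein will enter the gel together with its dissolved surroundings. Position in a separation reports on whatever travels as a unit, and when molecules carry variable amounts of their original matrix, identical ones can end up far apart. Ordinary clarification does little about this, because the matrix is now soluble too.

In your sample, phospholipid and lipopolysaccharide could accompany the porin. Ordinary trimers might then spread towards higher apparent masses, and you would report oligomers that don't exist. Clarified extracts of outer membrane vesicles can smear badly, with excess lipid the suspected cause. That experience is limited to one Bacteroidetes species, so your membranes need their own test.

What can sharpen those vesicle extracts is dilution and reconcentration before the dye goes in. Working cold, mix one volume of extract with nine of native sample buffer containing 0.5% DDM. Bring it back to one volume in a 100 kDa regenerated cellulose concentrator, trying short spins at 3,000 × g with gentle mixing between them. Repeat on a portion using 0.1% DDM.

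A smear that collapses into compact spots would undermine the oligomer claim, though washing can also dissociate complexes, so watch for new, smaller species. Reassay the protein and run matched loads after zero, one and two washes before assigning any assembly states.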